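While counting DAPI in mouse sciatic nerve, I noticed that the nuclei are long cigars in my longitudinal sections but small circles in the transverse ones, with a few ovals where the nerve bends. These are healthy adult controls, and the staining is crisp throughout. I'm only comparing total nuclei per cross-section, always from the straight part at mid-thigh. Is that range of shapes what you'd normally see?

Yes, that is just what healthy sciatic nerve looks like. Most of the nuclei belong to Schwann cells and are elongated along the axons, as are many fibroblast and endothelial nuclei. They appear as cigars when cut lengthwise, small circles when cut across, and ovals where a bend takes the fibers obliquely through the section.

Counting in the straight part at mid-thigh suits your comparison, so carry on as you are. Mostly round profiles are a handy sign that the cut is square. Keep section thickness constant, and use the same boundary each time, usually the inside of the perineurium. Averaging three to five nonadjacent sections gives you a solid value for each mouse.

Report the result as nuclear profiles per cross-section, since one long nucleus can appear in several consecutive sections.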